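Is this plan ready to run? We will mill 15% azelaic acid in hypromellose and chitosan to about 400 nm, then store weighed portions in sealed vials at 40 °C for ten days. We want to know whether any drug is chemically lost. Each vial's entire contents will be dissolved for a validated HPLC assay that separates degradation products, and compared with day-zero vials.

Best answer: You are taking one total from a mixture, which can conceal change in a small part. Newly labelled fatty acids in trypanosomes go undetected that way, probably swamped by the existing pool. In finely milled, warm suspensions like yours, sparse needles can similarly grow while light scattering reports a steady size.

For that to mislead you, though, your answer would have to depend on which crystals hold the drug, or on which get sampled. You dissolve the whole vial and ask only how much intact drug remains. A molecule from a needle counts exactly like one from a nanoparticle, and nothing settled is left behind.

So run it as written. Assay replicate vials against your usual standards, correct for portion weight, and report the percentage of day-zero drug remaining.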